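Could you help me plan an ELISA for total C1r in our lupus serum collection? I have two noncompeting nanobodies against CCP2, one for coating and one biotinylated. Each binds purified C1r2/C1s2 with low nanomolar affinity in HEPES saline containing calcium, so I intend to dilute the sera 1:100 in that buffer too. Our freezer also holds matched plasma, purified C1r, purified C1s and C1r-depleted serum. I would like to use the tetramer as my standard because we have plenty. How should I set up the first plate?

Change the diluent first: leave out the calcium and add 5 mM EDTA. Almost all C1r in serum is assembled with C1s and C1q into C1, which depends on calcium. CCP2 nanobodies can give almost no signal in serum, probably because that assembly covers their epitopes. Your affinity measurements lacked C1q and involved one nanobody at a time, so they cannot exclude this. Detection can fail at 1:100 even without added calcium, whatever an equilibrium calculation predicts.

1. Make PBS containing 0.05% Tween-20 and 0.5% BSA, with 1 mL of 0.5 M EDTA per 100 mL.
2. Dilute a few sera and their matched EDTA plasmas 1:100 in it. A serum at 50 µg/mL will then be at 500 ng/mL, so continue diluting in the same buffer to reach your curve's range.
3. Prepare the tetramer standards in that buffer, multiplying their mass by 0.52 to express them as C1r.
4. Include one serum and purified C1r, each with and without EDTA. An increase for serum alone points to unmasking.
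5. Add depleted serum and purified C1s to check for cross-reaction. Both should be close to blank.
6. Incubate on the coated plate for two hours at 37 °C, wash, and detect with the biotinylated nanobody and your streptavidin conjugate.

Before running the collection, confirm that serum agrees with plasma, that extra EDTA adds no signal, and that successive dilutions give the same corrected concentration. Spike recovery is not enough, since added C1r may be visible while the patient's own stays hidden. Preincubation is not known to be necessary, so compare immediate loading with an hour in EDTA at 4 °C.

The evidence for this approach is thin, and it supports detection without establishing complete recovery. These checks will tell you how far to trust the concentrations from your pair.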